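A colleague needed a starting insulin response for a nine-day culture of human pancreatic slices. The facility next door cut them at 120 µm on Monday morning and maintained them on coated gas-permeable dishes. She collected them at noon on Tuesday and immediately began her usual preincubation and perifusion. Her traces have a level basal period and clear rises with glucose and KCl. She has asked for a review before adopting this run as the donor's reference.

Pancreatic slices secrete less insulin in response to glucose just after cutting, and probably just after shipping. A few hours in buffer do not appear to reverse this, so a reference taken then makes later cultures look too good. Such tissue needs about a day in well-oxygenated culture first.

Her slices were cut on Monday and remained on gas-permeable dishes until Tuesday noon. They had already had that day, and a walk from next door is no shipment. She was right to start immediately, and the review needs only the ordinary checks.

First, confirm the preparation in her notebook. The slices should have been shaken for 60–90 minutes at 37 °C in Krebs buffer containing 3 mM glucose, loaded at three or four per chamber, and flushed with the same warm buffer at 100 µL/min for 90 minutes.

Second, match the one-minute fractions to the solutions, which should run from 3 mM glucose to 16.7 mM, back to low glucose, and finally to 30 mM KCl.

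Third, assess the traces. Her level basal period and clear responses meet the usual requirements, whether or not the glucose response has two phases. She should also look at absolute insulin values, because a leaky preparation has high basal release that shrinks the apparent stimulation.

Fourth, calculate the stimulation index by dividing the insulin in each fraction by the average of the basal fractions. Take the area under that curve over a fixed stimulation window.

Finally, repeat the same procedure on day nine and compare the two areas. Donors differ widely, so this run serves as a reference only for slices from the same pancreas. It describes the tissue in culture and need not equal secretion in the living donor.

She can adopt Tuesday's run and continue as planned, with no extra rest or repeat baseline.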